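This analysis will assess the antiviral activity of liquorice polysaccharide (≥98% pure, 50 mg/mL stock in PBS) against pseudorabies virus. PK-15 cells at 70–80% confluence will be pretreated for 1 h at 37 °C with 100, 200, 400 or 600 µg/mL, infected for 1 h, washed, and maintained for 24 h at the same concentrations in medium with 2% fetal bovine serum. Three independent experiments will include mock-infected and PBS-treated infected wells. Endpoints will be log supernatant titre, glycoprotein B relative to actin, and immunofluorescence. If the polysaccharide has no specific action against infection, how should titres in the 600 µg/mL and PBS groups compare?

A misleading outcome would be a lower titre at 600 µg/mL caused by unhealthy cells. The step to examine is the roughly 26-hour exposure, since neither untreated mock wells nor PBS-treated infected wells show what the polysaccharide alone does. Impaired cells could also make less glycoprotein B relative to actin and show less fluorescence, so all three endpoints might agree for the wrong reason.

The required damage is substantial, however. Losing a fifth of the productive cells would lower yield by only about 0.1 log, while a one-log fall would need about 90% of productive capacity to disappear. That would usually be visible in the monolayer. A purified, water-soluble plant polysaccharide does not readily cross membranes, and such materials are generally well tolerated at this concentration for a day. The top dose adds only 1.2% PBS by volume, with negligible effects on osmolarity or viscosity. Impurities amount to at most 12 µg/mL, making toxicity from residual liquorice saponins unlikely too.

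Polysaccharide carried into the titration could also inhibit infection there, but the thousandfold or greater dilutions normally needed for pseudorabies virus would leave at most 0.6 µg/mL.

Without a specific action against infection, the 600 µg/mL and PBS groups should therefore have essentially the same titre, within ordinary assay scatter of roughly 0.3–0.5 log, with similar glycoprotein B and fluorescence. A dose-dependent fall of a log or more would reasonably indicate antiviral activity. A viability measurement on treated, uninfected cells would document this, and is expected to be near normal.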